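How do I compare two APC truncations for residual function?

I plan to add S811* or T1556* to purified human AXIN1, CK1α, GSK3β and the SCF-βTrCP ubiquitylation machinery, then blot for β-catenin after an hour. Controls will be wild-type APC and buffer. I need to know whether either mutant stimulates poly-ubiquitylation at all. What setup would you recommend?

Your kinases will be fully active, so the buffer reaction will run well and a partly active mutant can look dead. Partially inhibit GSK3 to widen the comparison. Pilot CHIR-99021 doses and vehicle on your two controls. With 150 nM AXIN1-kinase complex and 5 mM ATP, use 5 µM and stop at 30 minutes. Measuring poly-ubiquitylated over total β-catenin, expect about sixfold stimulation from wild type, half that from T1556* and none from S811*. Unless vehicle already separates your controls widely, give every compared reaction the best pilot dose.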